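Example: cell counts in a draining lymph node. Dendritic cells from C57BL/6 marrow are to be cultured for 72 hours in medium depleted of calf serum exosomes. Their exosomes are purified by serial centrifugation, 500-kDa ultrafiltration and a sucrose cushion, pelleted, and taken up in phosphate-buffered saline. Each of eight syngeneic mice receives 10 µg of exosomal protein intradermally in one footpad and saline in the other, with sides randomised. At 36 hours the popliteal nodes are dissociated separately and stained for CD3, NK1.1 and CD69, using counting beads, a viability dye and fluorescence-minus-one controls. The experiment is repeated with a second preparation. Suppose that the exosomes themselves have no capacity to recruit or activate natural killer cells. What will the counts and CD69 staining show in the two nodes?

The two popliteal nodes should look essentially alike. They will contain similar absolute numbers of live CD3-negative, NK1.1-positive cells, with a similar, low proportion expressing CD69. Individual pairs will differ, but the ratio of exosome side to saline side should centre near one with both preparations.

Natural killer cells normally make up roughly 1% of a resting node. Increasing their number and inducing CD69 requires a recruiting or activating signal, which these exosomes by assumption do not supply. Needle injury and fluid volume affect both feet, so any small response to injection is shared.

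One might wonder whether pelleted culture material would inflame the node regardless of what the exosomes do. For that, it would have to carry an effective stimulus, such as microbial products or substantial dead-cell debris. Here the serum vesicles were depleted beforehand, centrifugation removes debris, ultrafiltration removes most soluble protein, and the cushion separates vesicles from dense aggregates. What reaches the foot is a small dose of syngeneic membrane in saline, without adjuvant. Being particulate does not in itself make that inflammatory, and with ordinary clean preparation an appreciable response at 36 hours is unlikely.

The counting beads allow absolute numbers to be compared, and the fluorescence-minus-one controls set the CD69 boundary. Paired analysis of the eight mice should show no consistent increase in either natural killer cell number or activation on the exosome side.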